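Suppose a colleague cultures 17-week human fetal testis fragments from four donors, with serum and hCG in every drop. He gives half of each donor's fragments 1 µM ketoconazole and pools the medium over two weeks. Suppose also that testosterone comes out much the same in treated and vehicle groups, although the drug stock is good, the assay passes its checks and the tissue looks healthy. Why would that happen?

The first thing to examine is the hCG. Ketoconazole reduces testosterone in second-trimester explants grown with serum and no added hCG, whereas cultures given hCG can show no clear reduction. Support for the latter is slight, and the reason is unsettled. Stimulation might compensate for an incomplete enzyme block, or variation among samples might merely look like masking. His design cannot distinguish these, and labs differ in what they find, so he needs a direct comparison.

He should repeat vehicle and drug with and without hCG, placing replicate fragments from at least three donors in all four conditions. He should keep early and late medium apart and express each drug group as a percentage fall from its same-donor control.

If the fall is poor in both media, a ketoconazole titration with toxicity checks is the next thing to try. If it is clearer without hCG and those controls go on secreting, he should remove hCG. Meanwhile, he should not treat the original fragments as androgen deficient.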